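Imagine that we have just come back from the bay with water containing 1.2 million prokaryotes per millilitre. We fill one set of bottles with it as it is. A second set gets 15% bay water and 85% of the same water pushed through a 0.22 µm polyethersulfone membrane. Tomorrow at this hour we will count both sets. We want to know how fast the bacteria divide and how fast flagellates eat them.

A quick calculation would exaggerate both rates, because it would start the diluted bottles at 180,000 cells per millilitre. Expect nearer 300,000. Why? Around a tenth of coastal prokaryotes slip through such a membrane. They are the little ones, and a different mix of taxa from those caught.

So write the start as N × [D + (1 − D) × f]. N is our bay count, D is 0.15, and f, the share passing, is about 0.12 for this material. Leave out f and you invent roughly 0.5 per day of growth in those bottles.

That 0.12 is only a first guess from a few coastal waters. Count your filtrate, dim cells included, and divide by the bay count to get your own. Above all, count the bottles as soon as you mix them, and use those counts in ln(Nₜ/N₀)/t. Grazing is the diluted rate minus the undiluted rate, divided by 0.85, and growth is the undiluted rate plus grazing. Keep a bottle of filtrate alongside, too, because those little cells can multiply.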